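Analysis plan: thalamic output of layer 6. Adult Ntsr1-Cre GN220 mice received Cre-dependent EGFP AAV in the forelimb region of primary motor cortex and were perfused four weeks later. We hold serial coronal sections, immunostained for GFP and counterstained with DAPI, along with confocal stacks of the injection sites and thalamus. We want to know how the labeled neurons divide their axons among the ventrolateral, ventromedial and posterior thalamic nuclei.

We will treat the labeled neurons as layer 6 corticothalamic cells. That reading becomes unsafe when the line is used outside the areas where it was characterized. In medial prefrontal cortex, limited and conflicting evidence has Ntsr1-Cre labeling either accumbens-projecting layer 5a cells or mainly layer 6 cells, so anyone injecting there must check their own animals. Our injections are in primary motor cortex, where the conventional pattern is established. The standard analysis applies, using the sections already in hand.

1. We will register the sections to an atlas and verify injection placement. During this routine inspection, we will use DAPI to confirm that labeled cell bodies form the usual deep band above the white matter. Misplaced injections will be excluded before any axons are measured.
2. We will count labeled cell bodies at the same section interval in every mouse to document the size of each injection.
3. We will outline the three thalamic nuclei with the GFP channel hidden, so that the axons do not influence the boundaries.
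4. We will sample stacks systematically within each outline and trace the immunostained axons with identical settings throughout.
5. We will calculate density as total axon length divided by imaged volume for each nucleus.
6. We will divide the ventromedial and posterior densities by the ventrolateral density from the same mouse. These ratios reduce the influence of differences in how many neurons took up the virus.
7. We will plot every animal and report each ratio with its confidence interval, treating the mouse as the unit of analysis.

The results will be reported as the relative thalamic innervation supplied by Ntsr1-Cre layer 6 neurons of forelimb motor cortex.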